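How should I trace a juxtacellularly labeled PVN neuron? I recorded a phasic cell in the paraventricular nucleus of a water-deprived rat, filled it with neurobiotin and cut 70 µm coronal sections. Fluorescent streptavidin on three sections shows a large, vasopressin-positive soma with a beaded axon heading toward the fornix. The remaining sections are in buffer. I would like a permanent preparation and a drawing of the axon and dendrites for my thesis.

**Best answer:** Keep looking beyond that axon. These cells can have two to four axon-like processes arising from the soma or proximal dendrites, sometimes at one point. Calling everything else dendrite could inflate your dendritic count and hide central projections.

Finish fluorescence imaging first, including vasopressin and, on candidate axons, vesicular glutamate transporter 2 (vGluT2). Streptavidin already occupies the tracer in your three sections, so give them biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, then diaminobenzidine. Otherwise, treat sections alike so that they shrink equally.

Now comes the essential part. At 100×, list every process leaving the soma and proximal dendrites, including in adjacent sections. Follow each to its end, and only then classify it:

- Main axons are beaded, often thick, and arc laterally past the fornix toward the median eminence. You may have two.
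- Collaterals branch from a main axon, sometimes beside the soma.
- Additional axon-like processes arise independently and contain vGluT2, travel far at constant diameter, or branch extensively into thin strings of beads. Beading alone is insufficient.
- Short, finely beaded offshoots of dendrites stay unclassified, in their own color.

Screen alternate sections outward until label ends, then process those between. The fill may span over 1.4 mm rostrocaudally. Look beside the third ventricle toward the suprachiasmatic nucleus, and in the preoptic area, amygdala and lateral habenula. Label can vanish at the fornix, stria medullaris or internal capsule and reappear, so search along those tracts and their targets. Draw gaps and call those connections inferred.

Photograph every origin through focus, because tracer can enter a contacting neuron's process. Filled processes form continuous tubes, whereas endogenous biotin forms dots.

Report origins and branch points per class as minimums, with and without ambiguous processes. The evidence is thin and initial segments are unconfirmed, so write "axon-like" and let your tracing decide how many this cell has.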